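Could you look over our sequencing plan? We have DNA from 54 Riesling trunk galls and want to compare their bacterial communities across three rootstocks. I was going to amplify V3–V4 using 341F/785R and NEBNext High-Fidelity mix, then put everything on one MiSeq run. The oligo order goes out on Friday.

As planned, you would mostly read chloroplast. On Friday, order a reverse primer ending on a conserved bacterial base that differs in grape chloroplast, with a phosphorothioate bond immediately before that base. Your mix proofreads, so expect it to erase an unprotected mismatch. Alternatively, switch to non-proofreading Taq.

The evidence conflicts, including an unexplained exception in galls, but don't gamble on skipping protection. Sequence a few extracts with both reverse primers. Only if chloroplast nearly disappears should you pencil in 30–90% bacterial reads, without blockers. Most others will be mitochondrial.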